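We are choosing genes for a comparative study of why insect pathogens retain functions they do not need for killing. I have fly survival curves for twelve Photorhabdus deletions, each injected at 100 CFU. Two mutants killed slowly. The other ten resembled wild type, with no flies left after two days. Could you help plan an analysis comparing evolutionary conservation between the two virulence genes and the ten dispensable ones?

Your analysis depends on those ten labels, and they are not yet secure. At a dose that leaves no survivors, mildly attenuated mutants can look normal even while severe ones stand out. You could end up explaining the conservation of "dispensable" genes that actually help kill insects.

First, reduce the wild-type inoculum by successive factors of three to find about 90–95% mortality. Retest the panel at that level and threefold above it. Doses of 10 and 30 CFU are reasonable opening guesses, though they rest on sparse evidence and need checking with your strain.

Allow over 50 flies per group and about four days of observation. Verify equal inocula on plates, repeat with independent cultures, and compare each mutant with concurrent wild type by log-rank test, recording both delay and final survival.

Then classify the mutants as attenuated at both doses, attenuated only at the lower dose, or not detectably attenuated. Complement new hits where possible. Compare conservation across those classes, treating the outcome as exploratory with only twelve genes.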